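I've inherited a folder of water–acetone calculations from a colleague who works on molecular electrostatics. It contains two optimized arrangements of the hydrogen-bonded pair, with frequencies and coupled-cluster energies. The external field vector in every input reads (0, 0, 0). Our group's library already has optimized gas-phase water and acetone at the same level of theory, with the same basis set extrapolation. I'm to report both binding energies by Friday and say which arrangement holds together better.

Can I reuse the library monomers? I couldn't if the complexes sat in an applied field, because the molecules' own stabilization by that field would get counted as binding. I would then have to reoptimize each monomer in the matching field.

Here every field component is zero, so the library already matches. I'll calculate D = E_water + E_acetone − E_complex for each arrangement, label the values as electronic binding energies, and report the larger as the more strongly bound. No new monomer runs are needed.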